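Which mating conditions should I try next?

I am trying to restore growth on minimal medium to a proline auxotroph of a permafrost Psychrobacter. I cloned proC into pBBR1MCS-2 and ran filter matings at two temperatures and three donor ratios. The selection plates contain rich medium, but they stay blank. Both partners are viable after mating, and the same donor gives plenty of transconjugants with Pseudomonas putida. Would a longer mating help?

I would change the replicon before changing the timing. A colony needs the plasmid to be copied after it arrives, and pBBR1 can fail at this in Psychrobacter despite its broad-host-range label. Your Pseudomonas control only shows that the donor can deliver it.

Obtain a mobilizable native-replicon shuttle such as pPS-BR. Alternatively, add a Psychrobacter plasmid's replication gene, promoter and origin to empty pBBR1MCS-2, leaving the backbone's functions intact. Avoid close relatives of any plasmids your isolate already carries.

Mate the empty shuttle and empty pBBR1MCS-2 into your auxotroph side by side, and calculate transconjugants per recipient. If only the shuttle gives colonies, replication is the likely barrier. If neither does, look at selection, restriction and other replicons.

That comparison matters because the evidence for failure is thin and labs disagree. Plain pBBR1MCS-2 is usable for complementation in Psychrobacter sp. D2, for example.

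Before moving proC, recover intact vector from purified transconjugants and confirm that resistance persists through unselected growth as long as your planned growth test.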